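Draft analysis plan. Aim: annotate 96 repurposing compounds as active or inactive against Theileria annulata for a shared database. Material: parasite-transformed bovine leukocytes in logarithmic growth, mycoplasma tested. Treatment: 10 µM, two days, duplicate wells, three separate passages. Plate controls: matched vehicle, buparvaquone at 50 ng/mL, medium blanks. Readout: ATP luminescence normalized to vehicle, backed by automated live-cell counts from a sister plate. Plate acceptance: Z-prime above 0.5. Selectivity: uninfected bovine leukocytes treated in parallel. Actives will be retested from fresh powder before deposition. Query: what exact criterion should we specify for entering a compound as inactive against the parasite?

The database will say that a compound does nothing to the parasite, but ATP and cell counts both describe the bovine cell. I can connect the two because transformation depends on a living schizont, so killing it eventually stops the host. Does every kind of parasite damage do that within two days?

The ordinary risks look covered. Sister counts expose luciferase interference, separate passages address chance misses, and uninfected leukocytes help identify host toxicity. Buparvaquone and Z-prime show that the plate detects one mechanism, inhibition of parasite respiration.

But suppose a compound blocks schizont replication or segregation while leaving its transforming signals running. The host could keep dividing for a few cycles as parasites shrink or are lost from daughter cells. Damage to the apicoplast might also act late. ATP and counts would then agree with vehicle, the plate would pass, and the compound would never be revisited, since only actives are retested. I cannot say how many of the 96 would behave this way, but I think the risk is substantial enough that host growth cannot support a negative entry.

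I would therefore stain schizonts in the apparent negatives, scoring the infected fraction and parasite nuclei per cell at two days and after about six days, splitting cultures and renewing compound as needed.

My criterion would be to enter "inactive at 10 µM over six days" only when both parasite measures, ATP and cell counts all remain at least 80% of vehicle at both times in all three passages, on accepted plates where buparvaquone clearly reduces parasite burden. The 80% is a working cutoff to fix in advance, with discordant results marked inconclusive. Anything tested only under the current plan should be entered as "no effect on infected host cell growth at 10 µM and 48 hours, parasite activity undetermined."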